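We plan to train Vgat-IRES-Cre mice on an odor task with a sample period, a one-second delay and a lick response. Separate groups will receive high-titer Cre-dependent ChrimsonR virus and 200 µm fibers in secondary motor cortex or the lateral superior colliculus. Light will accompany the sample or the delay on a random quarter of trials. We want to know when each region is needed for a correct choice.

**Stimulation.** After at least two months of expression, we will deliver 2 ms pulses of 635 nm light, at 2 mW from the patch cable tip. Cortex will receive 10 Hz, which completely suppresses nearby neurons. Colliculus will receive 20 Hz, because slower trains silence it incompletely.

**Rationale.** We will not apply one high rate to both groups. Faster cortical trains leave neurons inhibited after the last pulse, so an error caused during the delay could be counted against the sample period.

**Verification.** Any change in preparation will trigger awake optrode recordings in expression-matched mice. We will interleave about 20 trials each of no light and epoch-length trains at 5, 10, 20 and 40 Hz, with full recovery between trials. After removing light-excited units, we will compare firing during and after trains with no-light firing, and adopt the lowest rate giving full suppression and prompt recovery.

**Primary outcome.** For each region and epoch, we will calculate each mouse's accuracy with light minus its accuracy without light. Only sessions run at that region's prespecified rate will enter this comparison.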